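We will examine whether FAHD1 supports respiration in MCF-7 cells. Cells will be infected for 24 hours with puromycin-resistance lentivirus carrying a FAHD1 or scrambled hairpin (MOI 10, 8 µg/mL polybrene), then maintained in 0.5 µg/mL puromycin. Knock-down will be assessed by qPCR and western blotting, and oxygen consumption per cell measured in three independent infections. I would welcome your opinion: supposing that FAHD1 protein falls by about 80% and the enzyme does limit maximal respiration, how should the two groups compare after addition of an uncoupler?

I'll trace the signal from fuel to oxygen. Carbon from glucose and glutamine enters the TCA cycle, which passes electrons to the respiratory chain. FAHD1 decarboxylates oxaloacetate, so losing it could let oxaloacetate accumulate and restrain succinate dehydrogenase. Oxaloacetate can also leave as citrate or aspartate, and a fifth of the enzyme remains. Those routes would have to compensate almost completely to erase the effect, which is hard to reconcile with an enzyme that limits maximal respiration.

Next, the electrons reach oxygen. The uncoupler removes the restraint imposed by ATP demand, so a supply limit should become more visible. Too little or too much uncoupler could compress the difference, but an ordinary titration in both groups handles that. Some oxygen goes to non-mitochondrial oxidases, usually a small share of the uncoupled rate, and I would subtract it using rotenone and antimycin A.

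Finally, the rate is divided by cell number. Could surviving untransduced cells or selection stress distort that average? The 80% fall already describes the whole population, both groups receive the same virus dose and selection, and counting cells at the assay accounts for slower growth. I see little room there for a misleading result.

I therefore expect the FAHD1 knock-down cells to reach a clearly lower uncoupled oxygen consumption per cell than the scrambled controls. Basal respiration should differ less, leaving a smaller rise after uncoupling and reduced spare capacity. The drop will probably be well short of 80%, because control of respiration is shared among several steps.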